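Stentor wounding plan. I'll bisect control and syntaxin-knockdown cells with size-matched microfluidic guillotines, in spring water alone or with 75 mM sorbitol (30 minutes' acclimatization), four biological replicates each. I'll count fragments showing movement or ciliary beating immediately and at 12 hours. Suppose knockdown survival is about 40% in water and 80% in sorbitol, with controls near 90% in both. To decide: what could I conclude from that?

The informative comparison is the gap between knockdown and control cells, which shrinks from about 50 percentage points in water to 10 in sorbitol. Sorbitol at 75 mM removes much of the osmotic gradient that drives water into a freshwater ciliate, so the pattern points to water influx as a major cause of the extra deaths.

One alternative is that knockdown cells, if swollen, receive larger wounds, and that sorbitol simply shrinks them before cutting. Size-matched guillotines largely address this, provided that the matching holds after acclimatization. A small residual mismatch is unlikely to halve survival when controls tolerate bisection so well.

Another possibility is that knockdown cells die in spring water whether or not they are cut. To explain the result, about half would have to die within this particular 12-hour window, despite having survived days of knockdown in dilute medium. That is unlikely unless the culture is already collapsing, which a dish of uncut cells would readily show.

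The more substantial limit concerns mechanism. A fragment that reseals slowly takes in extra water, while one that reseals normally but has a defective contractile vacuole cannot expel the water it takes in. Sorbitol would rescue either, and movement at 12 hours cannot distinguish them. High immediate counts would not prove resealing, because cilia can keep beating on a leaking fragment.

The supported conclusion is that this syntaxin is needed for good survival after wounding in dilute medium, and that reducing osmotic stress largely bypasses the requirement. This fits a role in coping with water influx after injury, but does not establish or exclude a direct role in membrane sealing, nor show that rescue is complete. Separating those mechanisms would take a timed dye-exclusion assay after cutting, alongside imaging of vacuole discharge.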